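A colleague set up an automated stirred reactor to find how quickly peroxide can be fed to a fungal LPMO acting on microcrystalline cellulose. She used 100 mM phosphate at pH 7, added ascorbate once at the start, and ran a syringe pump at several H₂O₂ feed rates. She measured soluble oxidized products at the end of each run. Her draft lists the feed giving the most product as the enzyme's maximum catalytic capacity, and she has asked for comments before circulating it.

The best feed describes this enzyme in this mixture, and it may fall well short of catalytic capacity. At slow feeds, the pump sets the rate. At faster feeds, the final yield also depends on enzyme survival and on re-reduction as ascorbate is used up. Phosphate can affect both, since in susceptible LPMOs it accelerates inactivation and makes copper reduction about ten times slower. The latter costs product only once reduction cannot keep pace, because each reduction sustains many cuts.

I recommend these additions.

1. Repeat slow and fast feeds in MOPS, Bis-Tris and phosphate at identical pH and temperature, monitoring peroxide with an electrode. Agreement at slow feeds cannot exclude inhibition.

2. Check susceptibility in a cuvette by adding 0–500 mM phosphate to MOPS with 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂. Initial slopes at 469 nm provide a warning but do not measure cellulose cleavage.

3. Switch the pump off and record full curves after one 50–100 µM peroxide dose with 100 µM ascorbate. Use enzyme dilute enough to show the initial slope, around 50 nM if it is fast. These curves are the priority because they separate speed from lifetime.

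4. When consumption stalls with peroxide present, inject fresh enzyme. Recovery indicates inactivation.

5. Test 25–800 µM ascorbate, then different cellulose loadings. Increasing separation between buffers at lower levels suggests limiting reduction. High ascorbate can inflate yields when copper from damaged enzyme produces additional peroxide.

6. If anaerobic stopped-flow fluorescence is available, plot the observed reduction rate constant against ascorbate to obtain the slope, k_red. Reduction should keep up if k_red × [ascorbate] far exceeds turnover per enzyme divided by cleavages per reduction, typically about twenty.

The draft should state initial rate and total turnover for each buffer. Her enzyme could prove insensitive, as the evidence is limited and the dependence on substrate and reductant is only inferred for phosphate.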